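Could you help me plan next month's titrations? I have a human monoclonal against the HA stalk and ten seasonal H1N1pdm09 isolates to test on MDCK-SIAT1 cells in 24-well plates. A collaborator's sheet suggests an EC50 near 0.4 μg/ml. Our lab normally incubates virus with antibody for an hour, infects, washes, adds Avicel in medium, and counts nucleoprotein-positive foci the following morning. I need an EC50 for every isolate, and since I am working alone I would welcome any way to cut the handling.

Put the antibody in the Avicel, and if you need to lose a step, lose the preincubation. A focus appears only when infection spreads from the first cell, and a stalk antibody can prevent that, possibly by binding newly made HA on the cell surface. Your present routine takes it away before this stage and could make it seem about ten times less potent.

1. Prepare eight threefold dilutions with final concentrations from 20 down to about 0.009 μg/ml, which centers the series near 0.4. Ask whether your collaborator's figure came from continuous exposure.
2. Infect confluent monolayers for one hour at 37°C with enough virus to give 30 to 60 foci per well. Include untreated wells for every isolate.
3. Remove the inoculum and add 0.5% Avicel carrying the antibody. Allow for dilution on mixing so that the finished overlay holds the full intended concentration.
4. Leave the plates for 16 to 20 hours, then fix and stain for nucleoprotein.
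5. Score only clusters of five or more infected cells, and commit to that rule beforehand. Counting lone cells would hide blocked spread.
6. Work out 100 × (1 − treated foci / untreated foci), and fit it against log concentration to obtain each EC50.

The evidence for skipping preincubation is thin and the mechanism is inferred, so check your antibody on one or two isolates first. Run three schedules side by side, at least in triplicate: antibody throughout, antibody only in the overlay, and your current wash-off routine. Take the last series up to about 40 μg/ml so that you can capture a shifted curve.

Divide each EC50 by the value for antibody throughout. If the overlay-only ratio is one within replicate scatter, omit preincubation for the panel. Otherwise, keep antibody at every stage. A large wash-off ratio tells you that potency depends on exposure during replication. State the timing and the five-cell rule with your results.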